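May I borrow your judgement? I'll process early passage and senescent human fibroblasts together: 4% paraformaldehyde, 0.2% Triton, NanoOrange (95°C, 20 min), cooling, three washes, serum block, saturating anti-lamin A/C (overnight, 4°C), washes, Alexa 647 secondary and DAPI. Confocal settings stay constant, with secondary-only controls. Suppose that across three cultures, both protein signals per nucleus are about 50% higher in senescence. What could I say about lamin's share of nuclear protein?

Lamin's relative share is estimated by dividing its signal by the total protein signal, with both background-subtracted and integrated over the whole nucleus. If that ratio proved misleading despite clean secondary-only controls, the step to suspect would be the sequential staining, since those controls reveal neither lost dye nor altered epitopes.

NanoOrange binds noncovalently, so some could leave during the washes and overnight incubation. However, losing the same fraction from both populations cancels in the comparison. To conceal a true 30% rise in lamin's share, senescent nuclei would have to retain about 30% more dye per unit protein, consistently across three cultures. That is unlikely in fixed, permeabilized cells of the same type processed together, provided the signal stays well above background. A dye-free sample would establish that margin, including the extra, mostly cytoplasmic, autofluorescence of senescent cells.

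The heating or dye could also alter antibody binding. Yet the proteins are already crosslinked, the lamina is a robust structure, and 95°C for 20 minutes resembles ordinary antigen retrieval. Any change in detection would again have to differ between populations, and by just enough to make the two increases match. Saturating antibody limits differences due to antibody supply, and Alexa 647 is spectrally well separated from NanoOrange. Neither staining effect is a likely explanation for the result.

The ratio of the changes is 1.5/1.5, or about 1, so lamin A/C's share of nuclear protein appears approximately unchanged. Senescent nuclei contain roughly 50% more lamin A/C, in step with their total protein, with no evidence of selective enrichment. This applies to the protein retained after fixation, and it gives neither lamin A/C's absolute percentage nor any information about B-type lamins.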